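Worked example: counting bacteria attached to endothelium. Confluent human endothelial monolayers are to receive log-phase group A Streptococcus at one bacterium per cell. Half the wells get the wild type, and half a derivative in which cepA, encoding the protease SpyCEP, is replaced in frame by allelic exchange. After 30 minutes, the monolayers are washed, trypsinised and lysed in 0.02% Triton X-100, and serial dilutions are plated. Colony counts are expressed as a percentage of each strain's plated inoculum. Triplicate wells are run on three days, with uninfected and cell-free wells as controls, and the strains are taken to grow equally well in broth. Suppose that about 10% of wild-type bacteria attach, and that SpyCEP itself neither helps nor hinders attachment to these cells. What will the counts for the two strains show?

The colonies recovered represent bacteria that stayed with the monolayer through washing. Thirty minutes allows little multiplication, the strains grow equally well, and dividing by each plated inoculum corrects for small differences in dose. The cell-free wells show any contribution from sticking to plastic.

Could constructing the mutant have altered attachment independently of SpyCEP? That would require a change in something like an adhesin or the capsule. An in-frame replacement is designed to preserve expression of neighbouring genes, and a chance mutation would have to hit one of the relatively few genes governing attachment. Nothing here suggests that, so the mutant should behave like its parent.

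For a well containing roughly 200,000 endothelial cells and receiving 200,000 colony-forming units, about 20,000 should be recovered with either strain. Individual wells and days will scatter around that value, and uninfected wells should yield no colonies. Both strains will therefore give counts of about 10% of their inoculum, with no consistent difference between them.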